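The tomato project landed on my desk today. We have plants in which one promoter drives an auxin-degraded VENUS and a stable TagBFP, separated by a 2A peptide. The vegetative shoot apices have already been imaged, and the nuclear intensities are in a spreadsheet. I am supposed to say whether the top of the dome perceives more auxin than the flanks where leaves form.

Map a nondegradable tomato line before comparing regions: that will be my recommendation. In Arabidopsis inflorescence meristems, pRPS5a-driven VENUS-2A-TagBFP reads low centrally with no degron at all, which can inflate apparent stem-cell signaling. I don't know whether tomato does this, but sharing a transcript clearly cannot guarantee an even ratio.

I'll match the promoter, fluorophores, linker, localization and imaging, scale each control apex to its flank median, and average by position. Only if the sensor's summit/flank ratio falls convincingly below the control's will I argue for greater perception there.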